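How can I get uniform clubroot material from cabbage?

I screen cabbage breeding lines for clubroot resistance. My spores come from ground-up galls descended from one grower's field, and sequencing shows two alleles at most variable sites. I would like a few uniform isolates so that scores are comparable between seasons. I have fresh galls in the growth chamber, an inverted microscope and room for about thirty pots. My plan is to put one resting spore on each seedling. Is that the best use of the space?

Best answer: Most single spores fail to establish. Use the contents of one infected root cell instead. Its thousands of spores usually infect, yet give a nearly pure isolate, probably because one genotype dominates each cell.

Loosen mature gall tissue with cellulase and pectolyase, pick intact single cells, and wash away all free spores. Break each with beads and inoculate one pot of susceptible seedlings. Sequence parent and isolates alike, accepting about 1% mixed SNP calls or less. The evidence comes from one laboratory's canola galls, so try a few cabbage cells first.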